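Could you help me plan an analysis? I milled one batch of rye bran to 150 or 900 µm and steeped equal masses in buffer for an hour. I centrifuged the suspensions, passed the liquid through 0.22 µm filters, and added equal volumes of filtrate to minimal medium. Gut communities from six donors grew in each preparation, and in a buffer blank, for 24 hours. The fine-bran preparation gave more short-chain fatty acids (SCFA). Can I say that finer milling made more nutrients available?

Yes, that is the natural reading, provided the difference holds within donors.

Particle size needs extra care when the cultures contain solids. Even non-nutritive particles can modestly raise SCFA production when fermentable carbon is present, and finer ones raise it more. In those experiments, you would test inert beads of several sizes and masses in sugar-containing medium before crediting nutrient access. Results on that effect are mixed across labs, so check it in your own system if you later ferment whole bran.

Your bran, however, was filtered out before inoculation. The communities received only what passed into the liquid, so neither treatment offered bran surfaces to settle on. Bead controls would answer no question here, and you can use the ordinary paired analysis.

1. Sum acetate, propionate and butyrate in each tube, and average any technical replicates. The donor is your unit of biological replication.
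2. Subtract each donor's buffer blank from both treatments. This gives the net production due to each extract.
3. Calculate fine minus coarse for each donor, and plot the six differences to see whether one donor drives the result.
4. Run a paired t test. Report the mean difference with its 95% confidence interval, which for six donors is the mean ± 2.57 × SD / √6, where SD is the standard deviation of the differences.
5. Measure total carbohydrate in any leftover filtrate. A higher concentration in the fine-bran extract would directly support your explanation.

If the interval lies above zero, conclude that finer milling released more fermentable material, or more readily fermented material, during steeping. State that the finding applies to a one-hour extract of this batch, since you did not measure fermentation of the insoluble residue.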